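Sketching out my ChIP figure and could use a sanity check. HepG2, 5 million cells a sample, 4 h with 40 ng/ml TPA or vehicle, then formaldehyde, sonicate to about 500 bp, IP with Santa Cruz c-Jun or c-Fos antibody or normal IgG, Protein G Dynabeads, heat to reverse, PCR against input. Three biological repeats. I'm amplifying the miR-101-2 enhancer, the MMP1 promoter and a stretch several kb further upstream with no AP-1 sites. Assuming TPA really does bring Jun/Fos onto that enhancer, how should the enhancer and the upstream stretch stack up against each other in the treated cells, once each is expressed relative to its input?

Dividing by input corrects for how much of each region you started with and largely for primer differences, so you're comparing the fraction of each that came down. With fragments around 500 bp, the signal from a bound site fades within roughly a kilobase. A stretch several kb away will rarely share a fragment with the enhancer, so it should report background.

I did wonder whether the antibodies could bring down the enhancer regardless of Jun or Fos. General stickiness of chromatin to beads or antibody would also appear in the IgG and at the upstream stretch, so you'd see it. To mimic your result, two different antibodies would both need an off-target preference for that enhancer which also rises with TPA. That's a stretch, and if Jun/Fos really is recruited, ordinary background just adds a low floor beneath the real signal. Four hours also gives c-Fos and c-Jun time to accumulate.

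So in treated cells, draw the enhancer clearly above the upstream stretch for both antibodies. Severalfold is a reasonable rough expectation, though the size depends on the antibody and the two needn't match. The upstream stretch should sit near IgG and barely move with TPA, while the enhancer should rise over its vehicle value, as should your MMP1 positive control.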